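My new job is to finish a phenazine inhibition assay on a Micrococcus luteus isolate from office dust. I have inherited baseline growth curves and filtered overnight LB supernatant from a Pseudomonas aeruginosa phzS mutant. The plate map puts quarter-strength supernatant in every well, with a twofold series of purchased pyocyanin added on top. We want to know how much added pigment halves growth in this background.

This mutant would worry me if I were relying on it for 5MPCA, the intermediate before pyocyanin. Disrupting phzS can fail to enrich supernatant for that compound, although findings vary between groups and anyone needing it should check by LC-MS. For that purpose I would grow E. coli K-12 expressing phzA-G, phzM and a late-frameshifted phzS at 30 °C under selection, then add 5 mM dithiothreitol to its filtrate for greater activity.

Here, though, the test compound is pyocyanin from a bottle, at concentrations that I set. The supernatant is only a constant background, and nothing depends on an intermediate accumulating in it. The plate map is suitable as written.

I will use one supernatant batch throughout, keep the solvent concentration equal and inoculate every test well at the same density. Wells without added pyocyanin will define full growth, and cell-free blanks at each dose will correct for the pigment's absorbance. After incubating with shaking, I will fit the dose-response curve and report the concentration that halves growth in this medium.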